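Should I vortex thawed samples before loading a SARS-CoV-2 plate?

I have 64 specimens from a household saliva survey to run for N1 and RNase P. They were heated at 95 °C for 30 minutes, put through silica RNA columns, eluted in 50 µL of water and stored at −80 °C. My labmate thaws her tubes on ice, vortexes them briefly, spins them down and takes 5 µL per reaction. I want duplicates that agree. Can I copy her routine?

Mixing just before loading is the standard routine, and its flaw shows up when heated, buffered saliva goes straight into RT-PCR. There, resuspending the sediment can delay Ct values or produce false negatives, probably by adding inhibitory debris. Such tubes should rest for at least five minutes and be sampled only from the top, and some will still lose the viral signal despite normal RNase P. Laboratories disagree about that effect, so anyone running crude saliva should check it by comparing spiked samples mixed and settled.

Your specimens, though, went through silica columns. The saliva solids were left behind during purification, and your tubes hold RNA in water. There is no sediment to stir up, so a settling period would gain you nothing.

Go ahead and copy your labmate. Thaw the eluates on ice, vortex briefly, spin the droplets down and load 5 µL per well. Freezing can leave a solution uneven in concentration, so mixing should help your duplicates agree. Include your normal extraction blank, no-template control and positive control, and read the plate as usual.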